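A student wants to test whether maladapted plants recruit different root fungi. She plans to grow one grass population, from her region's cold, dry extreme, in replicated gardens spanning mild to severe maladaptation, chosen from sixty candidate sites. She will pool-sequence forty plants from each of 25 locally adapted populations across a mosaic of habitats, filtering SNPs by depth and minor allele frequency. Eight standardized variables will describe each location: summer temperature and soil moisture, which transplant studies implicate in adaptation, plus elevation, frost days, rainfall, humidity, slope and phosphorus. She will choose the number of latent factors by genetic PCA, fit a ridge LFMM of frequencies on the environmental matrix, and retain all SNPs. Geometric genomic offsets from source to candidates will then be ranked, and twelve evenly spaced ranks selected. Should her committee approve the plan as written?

Let's follow what each step does to the final ranking, since that ranking becomes the experimental treatment. Pooling forty plants adds noise through unequal DNA contributions, but with depth filtering it should give usable population frequencies. Latent factors can absorb adaptation along with ancestry, although a habitat mosaic helps separate the two. Offsets also ignore the direction of change, but starting from the cold, dry extreme means most transfers run toward warmer or wetter conditions.

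Keeping every SNP is defensible in itself, because it preserves many small adaptive effects. However, the geometric offset averages squared predicted frequency changes, so estimation errors do not cancel. Every neutral SNP contributes a little positive offset along whichever environmental variables we supply.

That makes the six extra variables consequential. We have only 25 populations for estimating eight effects per SNP, plus latent factors, and elevation, frost, rainfall and humidity probably overlap with temperature and moisture. We might hope the model would give irrelevant variables no weight, but the ridge penalty only shrinks coefficients, and standardization says nothing about biological relevance. Summed across a mostly neutral genome, chance associations could rival the adaptive signal. A site with unusual slope or phosphorus could then rank as severely maladaptive while suiting the grass well. Choosing evenly spaced ranks would carry that error into the gardens.

Phosphorus also acts directly on mycorrhizal colonization. If it helps determine the ranking, we could see a convincing relationship between offset and fungi that owes little to maladaptation. Temperature and moisture affect fungi too, so even an accurate ranking leaves site effects entangled with plant mismatch.

I am fairly confident that the plan risks a misleading gradient, and would approve it with two changes. We should base the offsets on summer temperature and soil moisture, which have transplant support. We should also grow a locally adapted population in each garden, so that we can compare both fitness and fungi between matched and mismatched plants in the same soil.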